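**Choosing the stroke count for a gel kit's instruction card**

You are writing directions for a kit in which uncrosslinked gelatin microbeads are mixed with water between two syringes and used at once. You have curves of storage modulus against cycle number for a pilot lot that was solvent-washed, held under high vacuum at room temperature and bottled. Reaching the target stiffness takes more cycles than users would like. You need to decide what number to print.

**Likely cause.** The curves may include a hydration lag. High vacuum reduces wettability even without warming, and cycles delivered before the surfaces hydrate probably contribute little. Reading a number off these curves would build that lag into the kit.

**Check.** Apply 20 µL of water to the powder. Absorption taking several seconds, instead of about one, signals slow wetting. Then compare immediate mixing against a 60-minute presoak, in triplicate, at equal cycle count, bead size and trapped air. Restored stiffness confirms the lag.

**Remedy.** Make a new lot, drying it as a thin, ventilated bed at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours. Bottle it at stable mass without applying vacuum. Remeasure the curves and take the printed count from those. Kits containing the pilot lot need their own card, specifying an hour in water and a count determined after that soak.

**Limits.** The effect is documented for only one porcine type A gelatin. Repeat the check on your final packaged powder, especially if it contains a desiccant.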